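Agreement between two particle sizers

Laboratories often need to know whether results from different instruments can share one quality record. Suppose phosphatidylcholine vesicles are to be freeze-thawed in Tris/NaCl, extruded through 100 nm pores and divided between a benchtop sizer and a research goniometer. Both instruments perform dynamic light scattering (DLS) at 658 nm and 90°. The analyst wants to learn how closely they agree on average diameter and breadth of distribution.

Begin by identifying how each instrument weights the particles. This choice needs care when one of them counts vesicles, as nanoparticle tracking analysis does. For extruded phosphatidylcholine vesicles, converting a tracking distribution to intensity weighting does little to reconcile the means and makes the sample appear more uniform than DLS indicates.

Here both instruments measure fluctuations in scattered light at the same wavelength and angle. A given vesicle carries the same relative weight in each signal, and there is no counted distribution to convert. The ordinary comparison of intensity-weighted results is correct, and it proceeds as follows.

1. Dilute the vesicles in filtered preparation buffer to a concentration within the working range of both instruments. Divide this dilution between clean cells.

2. Equilibrate both cells at the same temperature, and enter the same buffer viscosity and refractive index in each program.

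3. Record three 1 min runs on each instrument.

4. Fit each correlation function by second-order cumulants. This gives the mean decay rate of the field correlation, Γ, and the second cumulant, μ₂.

5. Calculate the diffusion coefficient as D = Γ/q², where q = (4πn/λ)sin(θ/2). Here n is the buffer's refractive index, λ is the vacuum wavelength and θ is the scattering angle.

6. Obtain the z-average diameter as kT/(3πηD), where k is Boltzmann's constant, T is absolute temperature and η is viscosity. Obtain the polydispersity index (PDI) as μ₂/Γ².

7. Calculate the mean and standard deviation of both quantities for each instrument.

Enter the intensity-weighted results in the quality record as they stand. Compare z-average with z-average and PDI with PDI, and report each difference beside the run-to-run standard deviations.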